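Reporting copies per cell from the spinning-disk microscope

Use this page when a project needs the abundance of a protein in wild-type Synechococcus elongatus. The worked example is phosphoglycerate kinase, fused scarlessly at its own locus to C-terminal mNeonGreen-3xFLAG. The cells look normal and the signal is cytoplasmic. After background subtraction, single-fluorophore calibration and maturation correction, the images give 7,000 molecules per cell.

1. Use fully segregated, markerless cells, because a retained cassette tends to increase brightness.

2. Divide the count by r, the tagged-to-wild-type ratio, taking 0.5 by default. **Report about 14,000 copies.** This step matters most: even scarless fusions of core enzymes tend to accumulate to only about half the normal level, which calibration cannot detect.

3. State wide uncertainty, including no loss, because the default is thinly supported.

4. For a firmer value, measure r by whole-cell mass spectrometry of shared native peptides, using about four matched cultures each of tagged and wild-type cells. Normalize to the bulk proteome, since binding partners may also drop.

5. Compare with absolute counts from similarly grown untagged cells by ratio, because correlation hides proportional losses. Check by western blot for free fluorophore, which inflates counts.

6. Do not use the default for Sec-exported proteins or for fusions that mislocalize, alter shape or fail to segregate, as these have additional problems. Measure r separately for other organisms, tags or termini, where the effect may differ.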